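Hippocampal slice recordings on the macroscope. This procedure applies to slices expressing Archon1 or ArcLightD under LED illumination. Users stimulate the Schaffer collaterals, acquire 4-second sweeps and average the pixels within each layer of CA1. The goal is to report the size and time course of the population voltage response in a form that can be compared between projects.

Budget for several percent of fading per sweep with Archon1. Its photostability in laser-lit cells does not carry over to LED-lit tissue averages, where it can be dimmer and drift more than ArcLightD. This expectation rests on limited evidence, so measure your own preparation.

1. Acquire stimulus-free sweeps in every field with identical illumination and duration, because drift belongs to the whole recording.
2. Compute 100 × (F_start − F_end) / F_start before filtering, which would hide the loss. Log resting brightness and absolute loss, since dimness alone can inflate a percentage.
3. Image unlabeled slices with each filter set. Fading autofluorescence is a possible but unconfirmed contributor.
4. Subtract the stimulus-free trace from the stimulated trace and divide by resting fluorescence, because drift can exceed the response. If you subtract a fitted exponential instead, exclude the response tails, which last hundreds of milliseconds and longer with ArcLightD.
5. Apply the correction to an independent stimulus-free sweep. Whatever remains is error, so distrust slow features no larger than that.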